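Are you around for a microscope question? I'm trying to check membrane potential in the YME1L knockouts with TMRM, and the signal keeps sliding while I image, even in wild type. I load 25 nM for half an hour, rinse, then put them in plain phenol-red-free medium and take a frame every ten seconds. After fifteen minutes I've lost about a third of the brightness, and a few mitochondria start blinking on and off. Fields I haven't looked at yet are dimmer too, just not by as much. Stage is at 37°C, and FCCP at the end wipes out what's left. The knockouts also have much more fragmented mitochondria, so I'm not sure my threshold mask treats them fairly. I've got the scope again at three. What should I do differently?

Keep TMRM in the imaging medium and use less light. Dimming in unvisited fields points to dye leaking out after the rinse, while the extra loss and blinking in imaged fields suggest bleaching and light-induced depolarisation. For three o'clock:

1. Load with 10 to 20 nM TMRM for 30 to 45 minutes and image in that same medium without rinsing. Use HEPES if the stage has no CO2, and match the timing between genotypes.

2. Cut excitation to about a quarter of its current level, compensating with gain or binning, and focus in transmitted light. For resting potential, single images of ten fresh fields per dish are better than a time course. If you need kinetics, take a frame every 30 to 60 seconds.

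3. Test wild type for fifteen minutes first, comparing the imaged field with fresh ones. If only the imaged field fades or blinks, reduce the light further. If everything drifts, check focus and equilibrate longer. Persistent fading could be dye efflux, which you can test with 10 to 20 µM verapamil.

4. Finish with 5 to 10 µM FCCP made up in TMRM medium, and subtract the residual signal as background. In another dish, about 1 µM oligomycin will show whether the knockouts maintain their potential by running ATP synthase backwards, in which case their signal will fall.

5. Make the mask from a separate channel, because thresholding TMRM drops small, dim fragments and flatters the knockouts. Mitochondrial GFP is best, but 50 to 100 nM MitoTracker Green, loaded and washed out before TMRM, will do today. Without either, use background-subtracted whole-cell intensity, remembering that it also reflects mitochondrial mass.

Start the first dish at about 2:15, or 1:45 with MitoTracker, and stagger the rest so each gets the same loading time.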